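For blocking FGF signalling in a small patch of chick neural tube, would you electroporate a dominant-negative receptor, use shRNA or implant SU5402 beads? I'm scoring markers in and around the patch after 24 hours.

I'd electroporate a dominant-negative FGFR1 with a fluorescent marker. It acts within hours, interferes with several FGF receptors, and shows you which cells were targeted, so you can distinguish effects inside the patch from those on its neighbours.

Use a kinase-deleted receptor in a CAG vector with IRES nuclear GFP, at about 1 to 2 µg/µl with Fast Green. At HH10 to 12, start with five 50 ms pulses at 18 to 25 V, with electrodes 4 mm apart. To keep the patch small, inject little and use a fine electrode at lower voltage. Dilute the DNA if you want scattered cells. Compare with the opposite side and with GFP-only embryos, aiming for at least six good embryos per group.

Confirm the block in a few embryos at 6 to 8 hours by in situ for Dusp6 or Spry2, or by dpERK staining after immediate cold fixation with phosphatase inhibitors. Check that the control side is positive, because FGF activity is high near the isthmus and in the caudal stem zone but low in much of the spinal cord. At 24 hours, include cleaved caspase-3 so you don't mistake cell loss for a fate change. The truncated receptor can also soak up ligand, so effects just outside the patch need not mean a secondary signal. Blocked cells tend to leave the stem zone early, so photograph the patch when GFP first appears.

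SU5402 beads are better when you need a precise start time, or as independent confirmation. Soak AG1-X2 beads in roughly 5 to 10 mM SU5402 in DMSO for an hour in the dark, rinse, and use DMSO beads as controls. The drug also reaches the mesoderm and leaves no visible boundary, which makes scoring around the patch difficult.

I'd use shRNA only to ask which receptor is responsible. Knockdown is often incomplete at 24 hours, so allow 48 and include a rescue.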